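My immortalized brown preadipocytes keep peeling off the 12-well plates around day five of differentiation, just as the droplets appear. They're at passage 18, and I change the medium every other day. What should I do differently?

Most likely, the crowded cell sheet is losing its grip as the cells round up with lipid, and medium changes are pulling it loose. I'd coat the plates and switch to gentle, partial feeds first.

1. Coat the wells with 0.1% gelatin for 30 minutes at 37°C before seeding. If that isn't enough, use rat tail collagen I at 5 to 10 µg/cm², rinsed with PBS.

2. Stop using vacuum aspiration. Remove the induction medium by hand, then change only half to two thirds at later feeds, running warm medium slowly down the wall. Handle a few wells at a time so that the edges never dry.

3. Feed daily from day three if the medium turns yellow. Brown adipocytes acidify it quickly, and 1.5 ml per well gives you more margin.

4. Avoid overgrowth before induction. Seed around 40,000 cells per well and induce at confluence or within a day of it, because multilayered sheets contract and curl. Check that IBMX, dexamethasone and indomethacin come out after 48 hours, leaving insulin and T3 for maintenance.

5. Thaw an earlier vial and test for mycoplasma if the peeling is new. Passage 18 is usually workable for an immortalized line, and the droplets show that yours still differentiate, so this is lower on my list.

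The quickest way to tell these apart is to look just before and after a feed. A tear that appears afterward points to handling, edges already curling suggest overgrowth or weak attachment, and single floating cells in yellow medium suggest exhaustion. On your next plate, compare uncoated, gelatin and collagen wells at two seeding densities, in duplicate, all fed gently.

If they still lift, add 1 µM rosiglitazone to speed differentiation and harvest around day five or six, provided that PPARγ activation won't confound your experiment. At harvest, skip the PBS wash for RNA and lyse directly in the well, since that last rinse often takes the whole sheet.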